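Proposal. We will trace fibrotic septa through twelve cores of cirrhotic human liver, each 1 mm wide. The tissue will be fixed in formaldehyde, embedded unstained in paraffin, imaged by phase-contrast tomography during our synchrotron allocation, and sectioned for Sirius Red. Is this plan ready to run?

Review. You will be imaging structures surrounded by a medium of similar density. Such faint boundaries can sink into noise when the beam has little flux or coherence. That is probably why liver in wax shows cellular detail on some laboratory scanners and very little on others. On those instruments one pilots paraffin first and, if it fails, freeze-dries the fixed tissue and embeds it after scanning, at the price of perhaps 70% of its volume.

Your images, however, will come from a synchrotron, whose bright, coherent beam makes small density differences visible through phase contrast. Paraffin is a reasonable preparation there, and drying would shrink your septa needlessly. The Sirius Red slides already let you check the images on your own setup. Embed, scan and section as proposed.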